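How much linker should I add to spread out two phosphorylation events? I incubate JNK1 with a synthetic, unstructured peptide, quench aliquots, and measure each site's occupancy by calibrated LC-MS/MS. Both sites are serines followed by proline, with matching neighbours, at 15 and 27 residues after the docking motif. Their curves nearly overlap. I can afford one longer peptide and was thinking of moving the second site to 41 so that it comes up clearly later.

Spend the money on changing the second serine to threonine. Extra linker sounds useful because tethering raises local concentration, but JNK1 is fairly insensitive to spacing from about 13 to 43 residues downstream. Acceptor identity and flanks matter much more. Your two sites share both, so overlapping curves are expected, whichever instrument measures them.

Keep the prolines and matched neighbours, since a more favourable flank could cancel the threonine's disadvantage. Also keep both sites after the motif. Moving one in front suppresses it so strongly that it may not finish.

Recalibrate for the new phosphopeptides and fit each site's occupancy to p(t) = 1 − exp(−kt). Then take r = k_fast/k_slow. When the serine is 90% modified, threonine occupancy will be 1 − 0.1^(1/r), or 68% for r = 2 and 21% for r = 10. Sample until about 3/k_slow to check that it approaches completion.

Other groups report mixed results, and there is no fixed serine advantage. Run the old and new peptides side by side to check how much separation you gain.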